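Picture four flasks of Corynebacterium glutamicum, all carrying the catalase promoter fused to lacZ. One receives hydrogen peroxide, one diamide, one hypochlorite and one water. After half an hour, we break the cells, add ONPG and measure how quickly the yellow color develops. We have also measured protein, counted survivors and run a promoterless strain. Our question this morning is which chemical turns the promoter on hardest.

Measure the messenger RNA, and rank the chemicals on that. Why go to the trouble? Yellow color requires working enzyme, and an oxidant can spoil that enzyme, or its synthesis, even while activating the promoter. A harsh, strong inducer can then look weaker than a gentle one. Survivor counts won't warn you, the water flask never met oxidant, and the promoterless strain has almost no enzyme to lose.

So take RNA and extract from the same flasks, in biological triplicate. Run quantitative RT-PCR on the catalase transcript, lacZ and a reference you have shown stays constant, with controls omitting reverse transcriptase. Target Ct minus reference Ct gives ΔCt. Subtract the treated ΔCt from the control ΔCt and raise two to that power. Assuming efficient amplification, that is your induction.

When may you believe the color? Published guidance is thin, so you test each dose twice. First, incubate ready-made enzyme in extract with it for half an hour, without reducing agent, alongside a water control. Second, treat cells with an unregulated fusion and compare activity against lacZ message. Believe the color only if neither reveals a loss beyond ordinary scatter.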